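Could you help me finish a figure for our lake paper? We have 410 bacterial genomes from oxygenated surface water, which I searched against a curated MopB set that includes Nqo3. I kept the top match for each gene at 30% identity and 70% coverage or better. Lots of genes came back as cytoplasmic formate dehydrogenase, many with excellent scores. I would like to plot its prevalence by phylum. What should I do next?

Before plotting, separate the enzyme from complex I NuoG, which your aerobes probably carry. It lacks the cofactor but resembles formate dehydrogenase enough to slip past your Nqo3 references.

First, retranslate all the hits, including those excellent ones, keeping any selenocysteine. Next, align them with known members of both families and find the metal-binding position using a solved enzyme structure. Count only sequences with cysteine or selenocysteine there, discard definite mismatches, and set uncertain ones aside. Finally, plot the fraction of each phylum's genomes that remain carriers, showing separately what the uncertain sequences would add.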